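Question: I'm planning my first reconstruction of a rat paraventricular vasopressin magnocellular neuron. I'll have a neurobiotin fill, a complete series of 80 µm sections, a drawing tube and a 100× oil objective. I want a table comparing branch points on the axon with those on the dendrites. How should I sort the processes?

Best answer: Your table presumes that one category has a single member. Once a slot like that is filled, later candidates tend to land in the other column unexamined. Any second axon would donate its branch points to your dendrites, making them look too elaborate and the output too simple.

These cells can have two to four axon-like processes from the soma or proximal dendrites, so draw first and name afterward. List every origin, including in adjacent sections, and trace each process fully, checking beyond myelinated tracts for reappearing label. Separate the main axons heading for the median eminence, their collaterals, and independent processes that travel far without tapering or branch extensively into thin beaded strings. Leave short beaded twigs on dendrites unclassified. Report origins and branch points per class as minimums, with and without those twigs.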